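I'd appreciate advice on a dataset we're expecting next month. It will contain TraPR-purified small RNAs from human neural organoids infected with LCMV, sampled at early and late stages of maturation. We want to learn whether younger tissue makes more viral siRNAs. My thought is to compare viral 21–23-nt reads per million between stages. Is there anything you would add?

Add a second count. In mouse embryonic stem cells, LCMV Armstrong TraPR libraries contain plentiful 21-nt segment-end reads with a non-templated 5′ G, which may overstate siRNA levels. Check whether your organoids have them too. Keep the viral termini in your reference, allow soft-clipping, and tag reads starting there with that G. Compare stages with and without the tagged reads in every replicate. This won't reveal whether they are debris or Dicer products, which remains unresolved. If the stage comparison changes, show both counts. Otherwise, keep your original measure.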